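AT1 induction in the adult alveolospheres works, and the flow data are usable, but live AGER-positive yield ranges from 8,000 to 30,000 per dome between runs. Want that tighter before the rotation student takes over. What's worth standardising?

Standardise what goes into induction first, then the harvest, as those are the likeliest sources of a nearly fourfold spread. Before changing anything, split your past yields into total cells recovered, viability and percentage AGER-positive. Variable totals point to seeding, growth or recovery, variable viability to handling or culture health, and variable percentages to induction or staining.

I'd fix these in order:

1. Seed a set number of live single cells, for example 5,000 per 50 µL dome if you have no established density. Keep the matrix concentration constant and remix on ice every few domes.
2. Start induction within a defined organoid size range, using photographs of a good run as the reference. Count one spare dome that day, which separates growth differences from later losses.
3. Use a narrow passage window from banked vials, and compare runs within each donor. Donor differences may account for much of the range and won't disappear with better technique.
4. Fix the matrix removal, enzyme volume, pipetting strokes and digestion endpoint. Inspect every four minutes and stop when most cells are single, which can take up to 30 minutes in TrypLE after LATS inhibition. AT1-like cells are fragile, so overdigestion kills them while underdigestion leaves them on the strainer. Use BSA-coated tubes and count before and after filtering.
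5. Reserve one lot of matrix and of any serum, use single-use aliquots of inducers, and fix any washout, the feeding schedule and harvest day. Fill the outer wells with PBS to limit evaporation.
6. Keep the antibody lot, staining volume and gating template constant, with an uninduced control each time. Add counting beads so that yield doesn't depend on how much of the tube was acquired.

If you use a LATS inhibitor with Wnt activators and growth factors withdrawn, check whether poor runs have compact, vacuolated organoids that resist digestion. If so, try the inhibitor in complete expansion medium, which still induces AGER in a mixed, largely transitional culture and tends to dissociate with less damage. It may not tighten your yield, so compare on spare domes before switching.

For the handover, have the student harvest three domes while you harvest three from the same plate, which shows whether handling matters. Getting within about twofold for one donor would be respectable for primary organoids. Until then, pool three or four domes per sample and plan experiments around 8,000 cells per dome.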